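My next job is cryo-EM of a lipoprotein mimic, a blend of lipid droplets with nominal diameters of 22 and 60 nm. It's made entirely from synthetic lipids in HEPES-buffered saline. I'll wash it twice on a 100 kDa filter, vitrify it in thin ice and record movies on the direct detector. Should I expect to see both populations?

I'll be looking for small spheres beside large ones in an image that sums the full thickness of the ice. The small ones can get lost that way if masses of other molecules lie above and below them. It happens with plasma on this very filter: protein survives the washes, so VLDL and a few vesicles show while LDL stays putative. A 35 nm size exclusion column removes that protein at the cost of depleting LDL.

But this sample has never contained protein. Buffer and salt can't produce that granular layer, so there is nothing of the kind for the filter to retain. I expect to see both populations if the blend is as specified. I'll wash, freeze and image in the ordinary way, then measure both sets of diameters.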